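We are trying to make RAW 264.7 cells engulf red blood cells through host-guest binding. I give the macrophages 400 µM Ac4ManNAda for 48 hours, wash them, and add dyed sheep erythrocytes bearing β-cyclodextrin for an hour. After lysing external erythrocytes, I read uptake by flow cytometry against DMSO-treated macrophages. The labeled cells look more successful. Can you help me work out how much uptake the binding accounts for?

The most useful addition is unmodified erythrocytes. Your labeling conditions activate RAW 264.7 cells by themselves, increasing CD11b and driving CD86 and F-actin about as high as lipopolysaccharide (LPS) does. The DMSO comparison therefore mixes binding with a greater general appetite. Washing won't fix this, as the CD86 change lasts at least two days.

Divide one labeled batch among unmodified, cyclodextrin-bearing and amantadine-preblocked cyclodextrin-bearing erythrocytes. Recognition is the second uptake value minus the first, and blocking should remove much of it. Estimate activation separately as labeled minus DMSO-treated uptake of unmodified erythrocytes.

Then trace the cause without cyclodextrin. Compare DMSO, Ac4ManNAda, amantadine and adamantanecarboxylic acid up to 800 µM, 2 mM ManNAc, and 400 µM Ac4ManNAc. Benchmark against 100 ng/mL LPS for 24 hours, expressing CD11b, CD86 and phalloidin fluorescence relative to DMSO. Expect partial activation from the free tags and none from ManNAc. A negative Griess test is expected despite activation. Acetylation and endotoxin remain unexcluded explanations, so examine the Ac4ManNAc result and assay your stock.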